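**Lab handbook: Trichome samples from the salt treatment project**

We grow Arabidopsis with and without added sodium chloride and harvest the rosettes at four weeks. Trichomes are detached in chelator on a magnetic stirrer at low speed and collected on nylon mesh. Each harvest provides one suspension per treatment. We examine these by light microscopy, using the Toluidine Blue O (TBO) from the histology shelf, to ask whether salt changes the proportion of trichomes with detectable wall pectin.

**Allow at least one hour for staining.** The few minutes used for sections or vortexed trichomes leave most stirred trichomes pale even when pectin is present. The likely, though unconfirmed, reason is that undamaged walls take up dye slowly.

1. **Wash the cells into phosphate-buffered saline.** This clears the isolation medium and puts all samples in the same solution.
2. **Dispense 20 µL portions with a cut tip.** The wider opening lets branched cells pass.
3. **Mix each with 20 µL of 0.02% (w/v) TBO in water.** This gives 0.01%, a customary starting value.
4. **Incubate for an hour or more, away from light.** This step matters most, because stopping early turns slow cells into false negatives.
5. **Fix the exact time before comparing treatments.** Run portions for 5, 30, 60 and 120 minutes, and use throughout a time when positives have stopped increasing in both groups. The true minimum is unknown, and a salt effect on fragility or permeability could otherwise pass for a pectin difference.
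6. **Mount in water or buffer.** Rinse briefly beforehand if free dye obscures the walls.
7. **Count under bright field.** Pinkish purple indicates acidic polysaccharides. Keep separate columns for faint and clear cells so that incomplete staining remains visible in the record.
8. **Run two controls alongside.** A vortexed portion verifies the TBO. A portion in Ruthenium Red checks for pectin, since that dye colors stirred and vortexed cells alike. If it turns red while TBO stays pale, adjust the TBO conditions.
9. **Reserve suspicion of depletion for samples weak in both Ruthenium Red and extended TBO.** Send these for chemical analysis, because color does not measure pectin content. For the same reason, good staining cannot rule out some loss to the chelator.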